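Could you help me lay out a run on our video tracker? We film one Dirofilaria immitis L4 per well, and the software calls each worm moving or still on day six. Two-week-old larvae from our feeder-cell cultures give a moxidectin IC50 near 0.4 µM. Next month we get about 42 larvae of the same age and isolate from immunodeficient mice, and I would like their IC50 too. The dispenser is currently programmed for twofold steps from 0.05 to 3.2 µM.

Reprogram the dispenser to reach at least 100 µM. Your present series could end before the response begins. Cultured larvae keep moving, but they are stunted and often moult incompletely, and that frailty probably explains their much greater sensitivity. Scoring by camera does not remove the difference. Expect the mouse-reared IC50 to be in the tens of micromolar.

1. Aim for a ceiling of 300–1,000 times your cultured IC50, or 120–400 µM, as far as solubility permits.
2. Before the larvae arrive, check the top doses for precipitation in complete medium. Moxidectin dissolves poorly, so drop any dose that precipitates and report the rest as nominal.
3. Assign five larvae each to vehicle and to 0.3, 3, 10, 30, 60 and 100 µM. Use the remainder at 200–300 µM if it stays dissolved, or otherwise as extra high-dose replicates. Match the vehicle to the highest solvent level.
4. Film age-matched cultured larvae in the same medium alongside, using your existing series. Record length and moulting in both groups. Expect the cultured worms to be about half as long.
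5. Fit the day-six percentage still at concentration C as bottom + (top − bottom) × C/(IC50 + C).
6. Check that the observed responses straddle 50%. If they never reach it, report the IC50 as above the highest usable dose. If there is no upper plateau, call the estimate approximate.

The evidence for the size of this shift is limited, and your parallel cultured group will show how large it is on your tracker. If you later analyse speed instead of stillness, measure the shift again. Finally, a high paralysis IC50 does not by itself mean resistance, since moxidectin can still reduce larval numbers in an animal.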